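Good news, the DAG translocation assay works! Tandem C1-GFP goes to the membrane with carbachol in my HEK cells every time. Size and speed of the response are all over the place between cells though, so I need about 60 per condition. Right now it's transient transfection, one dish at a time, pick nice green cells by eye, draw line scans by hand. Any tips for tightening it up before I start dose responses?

Your biggest gain will probably come from a stable line sorted for low, uniform expression. Excess C1 probe buffers DAG, so those nice green cells can give smaller, slower responses. Meanwhile, use three- to fivefold less plasmid and include every cell within a preset brightness range.

Replace line scans with automatic segmentation, such as Cellpose, and measure the fall in background-subtracted cytosolic fluorescence relative to baseline, excluding nuclei.

Move to coated glass-bottom multiwells at a fixed temperature, imaging every two seconds. Add carbachol as an equal volume of 2× solution, since uneven mixing scatters the timing. Try 0.1 to 300 µM plus vehicle, finishing with 1 µM PMA to normalise each cell, and repeat on three days.

If PMA responses are uniform but carbachol responses still vary, try stably expressing the M3 receptor.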